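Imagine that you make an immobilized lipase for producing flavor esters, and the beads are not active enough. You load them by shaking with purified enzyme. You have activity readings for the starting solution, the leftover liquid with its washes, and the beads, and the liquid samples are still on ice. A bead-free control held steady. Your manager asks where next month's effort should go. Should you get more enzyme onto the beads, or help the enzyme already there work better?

That choice rests on two numbers, yield and effectiveness, and your activity readings could mislead you on both. Shaking with beads can inactivate lipase that stays dissolved. Your control had no beads, so it cannot clear you. Count those lost units as bound, and you may see about twice the real loading, apparently working half as well. You could spend the month on spacer arms when the main trouble is poor uptake.

So take those samples off the ice and measure total protein. Blank with buffer shaken with beads, and make sure nothing has precipitated. For a nearly pure enzyme, bound protein is what you offered minus what remains in the liquid and washes. Divide that by what you offered, and you have yield. Next, multiply bound protein by the starting units per milligram, and divide the beads' activity by that product. That is effectiveness.

We know too little to predict the error for every carrier, so check whether the leftover liquid's units per milligram fell beyond replicate error. Then answer your manager from the protein-based figures. Low yield points toward improving uptake, while low effectiveness points toward improving how the bound enzyme performs.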